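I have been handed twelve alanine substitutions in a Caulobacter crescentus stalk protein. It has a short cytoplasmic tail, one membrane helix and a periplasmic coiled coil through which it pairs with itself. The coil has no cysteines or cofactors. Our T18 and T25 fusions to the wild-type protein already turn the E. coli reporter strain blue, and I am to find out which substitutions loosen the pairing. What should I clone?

Mutating our existing plasmids is tempting, but anchored fusions can stay blue even when pairing is damaged. I'll clone the entire periplasmic region without the tail, the membrane helix or any signal peptide, so that it deliberately stays in the cytoplasm. T18 and T25 go on its N-terminus, with each substitution in both. Once the wild-type domain clearly beats empty vectors, I'll score the mutants beside it and immunoblot the pale ones to exclude degradation. Support for this design is narrow, so I'll check representative mutants by crosslinking the intact protein in cells.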